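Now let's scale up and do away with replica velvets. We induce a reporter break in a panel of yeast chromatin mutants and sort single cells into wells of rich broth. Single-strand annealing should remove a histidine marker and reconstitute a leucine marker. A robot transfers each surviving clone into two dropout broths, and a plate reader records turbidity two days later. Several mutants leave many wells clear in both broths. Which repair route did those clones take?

You can't tell yet. The reader measures growth, and a clone with a perfectly annealed marker may never cross your threshold. Label those wells end joining, and your best hit may be a mutant that never changed pathways.

So go back to the rich-broth wells and sequence the reporter in ten to twenty double negatives per strain, or more, with parental and leucine-positive controls. A complete marker with the middle deleted is annealing. End joining has to show you its junction, and a failed PCR stays unresolved.

Multiply your double-negative count by the fraction that proved annealed, add the clones that scored as annealed originally, and divide by all survivors. Correct for uninduced background, and give that sampled fraction a binomial interval. Don't borrow anyone else's value, because the evidence is narrow and the cause unsettled.

Do you suspect slow repair? Then track the junction by qPCR, scaled to each strain's late signal. Track cutting against an uncut locus too, because a late break gives a late product. Report survival, timing and sequence as three findings.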